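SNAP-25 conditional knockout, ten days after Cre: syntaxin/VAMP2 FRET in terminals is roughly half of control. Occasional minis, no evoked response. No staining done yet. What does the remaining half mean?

It doesn't mean that half the fusion-competent complexes remain. If your tags are N-terminal, my best bet is syntaxin and VAMP2 associating without SNAP-25. Cleaving SNAP-25 lets post-fusion cis complexes clear from terminals and shafts, yet roughly half the terminal signal can persist, probably as binary trans complexes at active zones. A knockout may well behave similarly. Compare terminals with adjacent shafts: I'd expect near-background shafts and terminals at or somewhat above the control terminal-minus-shaft difference. C-terminal tags report cis complexes, so their signal should nearly vanish.

Residual SNAP-25 comes next, and minis don't settle this because they also occur in complete nulls. The protein turns over in days, so some may persist at day ten, and any neurons that escaped Cre will raise the average. Stain for SNAP-25 and a terminal marker alongside a Cre reporter, and compare FRET terminal by terminal. Two populations suggest incomplete recombination, while uniform weak staining suggests leftover protein. Raise Cre coverage for the first and wait until about day fourteen for the second, watching cell health because neurons lacking SNAP-25 tend to degenerate in culture.

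Crowding can also give a floor of bystander FRET. Plot FRET against acceptor intensity per terminal to match expression, bearing in mind that real binding also rises with acceptor level. Measure the floor with a syntaxin/syntaxin pair or an assembly-defective VAMP2 that still targets properly, and lower expression if it's large. Check your zero against donor-only neurons of the same age too, since autofluorescence or bleed-through can mimic FRET.

The last possibility is complexes using a substitute such as SNAP-23, which can support some fusion without restoring synchronous release. I'd pursue that by knockdown only if SNAP-25 is gone and shaft or cis FRET persists.

Do the staining, shaft comparison and acceptor plot first, since the last two may need only your existing data. Then run control, knockout and knockout with SNAP-25 re-expressed, each with the normal and assembly-defective reporter. Rescue shows that the lost half depends on SNAP-25. If the knockout matches the defective reporter, the remaining half needs no complexes to explain it. A higher signal supports specific association, though tethering could contribute, and it doesn't measure release readiness.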